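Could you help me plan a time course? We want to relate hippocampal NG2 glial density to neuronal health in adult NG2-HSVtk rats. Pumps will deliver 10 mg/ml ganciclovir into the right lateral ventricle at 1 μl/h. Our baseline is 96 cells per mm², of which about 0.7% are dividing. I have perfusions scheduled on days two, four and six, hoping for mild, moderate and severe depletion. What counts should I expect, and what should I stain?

Most people would start from the 0.7% that are dividing, since those are the cells ganciclovir can kill, and then add something for replacement. That predicts far too many survivors. NG2 glia respond to lost neighbors by dividing, and during continuous infusion each new wave probably dies in turn. The process appears to reach virtually every cell within two days, so all three of your groups are likely to be nearly empty.

1. Work out the dose. Yours is 10 mg/ml × 1 μl/h × 24 = 240 μg per day, which is high.

2. Multiply baseline by the surviving fraction. Expect about 96 × 0.15, or 14 cells per mm², at one day, with large differences between rats. At two days, expect under 96 × 0.01, or less than one. Do not adjust these upward for the low resting rate.

3. Move the perfusions earlier. Try 6, 12 and 24 hours for the decline and 48 hours for complete loss. You could also pilot a lower dose with early sampling, but even a twentieth of yours can remove nearly everything in a week.

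4. Stain for NG2 and Olig2 together, because debris and pericytes also carry NG2. Score the hemispheres separately, expecting greater loss on the right. A rise in Olig2-positive, NG2-negative cells would suggest that cells have merely lost the marker.

5. Give BrdU during infusion to test whether survivors are entering division. Check specificity with drug-treated wild types, pericyte coverage and blood-brain barrier leakage.

6. Measure cytokines and viable neurons. Inflammation can begin within a day, and well over half of the hippocampal neurons may be lost by day two. Slower ablation also costs neurons.

The evidence for this timing is limited and labs disagree, so run a small pilot at 24 and 48 hours first. Do not extend the predictions to distant regions, systemic dosing or the period after the pump stops.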